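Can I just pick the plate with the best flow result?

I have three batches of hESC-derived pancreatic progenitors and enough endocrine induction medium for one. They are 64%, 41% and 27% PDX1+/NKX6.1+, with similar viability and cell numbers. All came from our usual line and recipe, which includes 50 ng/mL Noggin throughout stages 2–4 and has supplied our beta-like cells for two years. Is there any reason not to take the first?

Dismissing your 64% as an inflated count would be the hasty mistake here, and it could cost you a good batch. Take the first one.

The count can mislead when progenitors are made without BMP inhibition. The double-positive cells themselves may then express CDX2 and other intestinal genes, and a handsome flow plot can be followed by almost no C-peptide. In that setting, you would co-stain CDX2 and ask what fraction of the PDX1+/NKX6.1+ cells carry it.

Your cells had Noggin across all three stages, which is the treatment that holds this program down while preserving the progenitor markers. You also know that this line and recipe make beta-like cells. You are comparing routine runs of a working process, so ranking them by double-positive percentage is reasonable.

Check that the three samples were gated alike against your negative control, start induction of the 64% batch on schedule, and measure C-peptide+/NKX6.1+ cells at the end as you normally would. Nothing you describe calls for another stain first.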